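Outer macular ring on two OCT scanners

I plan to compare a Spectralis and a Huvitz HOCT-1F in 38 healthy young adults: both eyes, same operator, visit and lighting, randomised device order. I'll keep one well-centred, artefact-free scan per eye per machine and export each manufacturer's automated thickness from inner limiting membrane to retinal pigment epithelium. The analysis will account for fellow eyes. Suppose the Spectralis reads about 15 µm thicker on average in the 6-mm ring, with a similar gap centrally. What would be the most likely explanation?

The measurement begins as light reflected from retinal interfaces. Each scanner converts optical delay to depth, draws two boundaries and averages their separation over a grid.

The depth conversion could introduce a proportional error. However, 15 µm is roughly 5% of retinal thickness, whereas assumed refractive indices should differ by only about 1%. Grid placement and lateral scaling could change which tissue is averaged, but the effects should be a few micrometres in well-centred scans and would differ between the foveal pit and the flatter outer ring.

Boundary placement has more room to matter. The inner limiting membrane is a sharp edge, but the pigment epithelium belongs to a bright complex a few tens of micrometres deep. Spectralis normally draws its outer line at Bruch's membrane, including the epithelium. Software that stops near the epithelium's inner surface leaves out roughly 10–20 µm throughout the macula, even if its export carries the same label.

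The likeliest explanation is therefore a systematic segmentation difference, with Spectralis placing the outer boundary deeper. This fits both the size of the gap and its similarity across zones. Overlaying the boundaries on matched B-scans would confirm it, and raw values should not be interchanged between the devices.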